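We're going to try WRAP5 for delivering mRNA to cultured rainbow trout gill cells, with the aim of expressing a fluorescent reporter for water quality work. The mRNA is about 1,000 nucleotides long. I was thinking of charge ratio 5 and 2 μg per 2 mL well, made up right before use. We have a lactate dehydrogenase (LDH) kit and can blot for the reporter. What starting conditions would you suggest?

Start with fresh particles at 1 μg per well, and measure LDH release alongside a 2 μg well before committing. Fresh WRAP5 particles can damage membranes at your proposed dose. In HeLa cells they cause about 20% or more release, while 1 μg is nontoxic, and that is reason to check both doses in your line.

Use 3 nmol of peptide per microgram of mRNA. At 24 hours, subtract the untreated LDH reading from both the treated reading and that of cells lysed with 0.1% Triton. Divide the first difference by the second and multiply by 100. Count 20% or more as toxic. If fresh 2 μg passes, you can use it.

If it fails and you need more reporter, try holding the mixed particles at 4 °C for 30 days. This leaves them expressing with very little damage in HeLa, but a benefit in fish cells is not established. Compare them with both fresh doses from the same stocks on one plate and blot. Adopt them if two batches are nontoxic and express more than fresh 1 μg. Otherwise, keep fresh 1 μg, reducing it further if your LDH reading requires it.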